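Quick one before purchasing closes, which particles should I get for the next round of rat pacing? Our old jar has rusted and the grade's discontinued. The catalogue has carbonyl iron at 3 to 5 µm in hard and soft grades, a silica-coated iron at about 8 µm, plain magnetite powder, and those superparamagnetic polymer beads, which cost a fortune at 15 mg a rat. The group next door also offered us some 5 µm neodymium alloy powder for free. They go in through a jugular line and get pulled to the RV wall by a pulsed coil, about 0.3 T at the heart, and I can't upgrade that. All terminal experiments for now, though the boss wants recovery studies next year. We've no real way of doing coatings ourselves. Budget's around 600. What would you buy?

Buy the soft carbonyl iron, 3 to 5 µm. It magnetises strongly at 0.3 T and retains little magnetism between pulses. I'd order:

1. The smallest pack of soft grade, since even 100 g is thousands of doses.
2. Airtight vials and desiccant, so you can aliquot it on arrival, under argon if available. Suspend each dose just before injection.
3. A small pack of the silica-coated iron, if the budget allows, to test for next year. It should resist rust better, but 8 µm particles are more likely to lodge in lung capillaries, so check that in terminal animals first.

Hard grade is a workable substitute if soft is out of stock. Magnetite gives less pull per milligram, and the polymer beads far less. Decline the neodymium, which needs well over 0.3 T to magnetise fully, clumps once magnetised and corrodes readily.

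Start at your usual 15 mg and recheck the capture threshold, as the new grade may behave differently.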